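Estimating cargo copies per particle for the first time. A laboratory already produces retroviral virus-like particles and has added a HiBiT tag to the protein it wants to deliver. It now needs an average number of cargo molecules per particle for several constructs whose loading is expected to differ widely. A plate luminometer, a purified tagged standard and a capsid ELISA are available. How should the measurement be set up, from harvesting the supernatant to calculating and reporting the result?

Measure protease-protected HiBiT and capsid in the same preparation, convert both to molecules, and take the ratio. Include particles made with untagged cargo as the blank, processed identically. MMLV/VSV-G particles can give signal without a tag, which medium alone misses and which could be a weak loader's entire reading, so measure it for your own system. Cargo expressed without Gag shows how much is released in other vesicles.

- Harvest three independent transfections per construct, including the untagged blank, at 48 hours, starting with about 10 mL each. Clarify at 500 g for 5 minutes and filter through 0.45 µm PES.
- Pellet through 20% sucrose at 100,000 g for 2 hours at 4 °C, resuspend in 100 µL PBS, and aliquot.
- Compare untreated, proteinase K, and proteinase K plus 0.5% Triton samples. Start with 50 µg/mL enzyme for 30 minutes at 37 °C, then stop with 2 mM fresh PMSF. The Triton sample should fall to near background.
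- Prepare a standard curve from about 1 pM to 10 nM in matching buffer with 0.1% BSA, using low-binding tubes. Spike some standard into stopped blank particles to check recovery.
- Read three tenfold dilutions of each sample in duplicate in a white plate, 10 minutes after adding an equal volume of lytic reagent. Keep bright samples away from dim ones, and use only dilutions that scale linearly.
- Run the capsid ELISA on the undigested aliquot at two dilutions.

Subtract buffer from all readings, then calculate specific signal as T − U × (Pt/Pu), where T and U are the tagged and untagged readings and Pt and Pu their capsid inputs. If this exceeds three standard deviations of the untagged preparations at that input, convert it to moles of cargo. Copies per particle equal the molar ratio of cargo to capsid multiplied by capsids per particle, commonly assumed to be about 2,000. For example, 1 fmol of cargo per 100 fmol of capsid gives 20 copies. Check that the ELISA recognises unprocessed Gag if your particles are immature.

Report the mean and standard deviation across preparations, the protected fraction and the assumed capsid number. Give constructs below the threshold as undetected above particle background, and confirm weak positives by immunoblot. Absolute values are approximate population averages, so include the molar ratio too.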